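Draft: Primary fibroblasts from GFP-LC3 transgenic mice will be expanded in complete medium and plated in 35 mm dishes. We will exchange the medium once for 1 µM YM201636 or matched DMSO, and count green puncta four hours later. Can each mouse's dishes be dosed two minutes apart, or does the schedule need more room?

Comments: Solvent effects are the usual concern, but the matched DMSO covers them.

The schedule depends on whether one exchange is enough, since it leaves traces of any earlier treatment to meet the next. Fluorescent cells have often just been transfected, and YM201636 can readily precipitate with transfection reagents. Such cells need at least three washes in complete medium, or they may be underdosed while still forming vacuoles.

These fibroblasts, however, inherit their reporter from the mouse. There is no transfection reagent to remove, so two minutes is ample.

1. Prepare drug and vehicle in warm complete medium.
2. Exchange the medium once, noting each dish's start time.
3. Image in the same order, four hours after dosing.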